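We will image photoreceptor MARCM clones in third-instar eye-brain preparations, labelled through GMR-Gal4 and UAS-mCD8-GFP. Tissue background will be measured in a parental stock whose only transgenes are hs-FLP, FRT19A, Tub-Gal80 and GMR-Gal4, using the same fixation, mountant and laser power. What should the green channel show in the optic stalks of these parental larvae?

Review: A blank containing a repressor gives me pause, because nominally silent genes often yield some product. In plant cells, a luciferase plasmid expressed without its inducing hormone can obscure the real response, probably through accumulated enzyme. In full MARCM larvae, Bolwig's nerve is green despite Gal80, giving a bundle in the stalk even without clones.

Such escape requires a reporter gene to express, however, and this parental stock has no GFP gene at all. Its darkness does not depend on how well Gal80 works. Expect only autofluorescence, with no GFP-labelled bundle, and use these larvae to measure tissue background as proposed.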